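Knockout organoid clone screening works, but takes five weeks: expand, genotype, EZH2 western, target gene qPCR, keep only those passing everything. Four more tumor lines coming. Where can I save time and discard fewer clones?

Drop target gene qPCR as a pass criterion. True knockouts vary in their response, so it discards good clones and selects for the answer you expect. Depending on the line, targets chosen from monolayers, especially Hox genes, may keep residual H3K27me3 and stay silent in knockout organoids.

- Electroporate Cas9 RNPs and check pool editing after three to five days, cloning only from pools above roughly 70%.
- Genotype crude lysates at the first split, and expand only clones with frameshifts in every allele.
- Screen by H3K27me3 staining, saving EZH2 westerns for the finalists.

That could save one to two weeks. Keep three knockouts and matched control clones per line, freezing backups early.

For short experiments, highly edited pools made with two independent guides let you skip cloning altogether. Recheck editing every few passages, since unedited cells can take over.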